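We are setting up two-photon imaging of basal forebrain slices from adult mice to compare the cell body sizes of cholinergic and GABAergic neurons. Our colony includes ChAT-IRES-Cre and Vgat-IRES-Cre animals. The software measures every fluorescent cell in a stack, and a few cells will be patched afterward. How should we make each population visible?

Most people would breed both drivers to a reporter. Recombination is permanent, so labeled cells = current Cre expressers + former expressers. Cre-dependent AAV given to adults removes the developmental contribution.

For ChAT, that contribution usually adds few wrong cells, so crosses (nearly 100% cholinergic) rival virus (roughly 90% or better). For Vgat, a cross can label most local cholinergic neurons, so inject about 30 nl of virus and image or patch four weeks later.

Because labs and animals differ, verify either route. Stain for ChAT and calculate double-labeled cells / labeled cells, seeking at least 95% for ChAT and nearly zero for Vgat.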